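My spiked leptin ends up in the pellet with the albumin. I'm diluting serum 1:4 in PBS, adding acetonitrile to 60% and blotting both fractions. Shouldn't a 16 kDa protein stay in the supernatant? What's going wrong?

Not necessarily, and the PBS is the first thing I'd change. Albumin needs about 60% acetonitrile to precipitate well, and salt lowers the percentage at which small proteins drop out, so in PBS they can come down together. Dilute in plain water and keep the 60%. That may not be enough for leptin, since size alone doesn't predict solubility. It may also be carried down with serum proteins, either bound to them or trapped in the precipitate.

To tell these apart, spike leptin into water, PBS and serum diluted in each, then process all four in low-binding tubes. If water rescues it, salt was the problem. If it leaves every supernatant, you need less solvent. If it is lost only with serum, try more water, since serum brings its own salt. Failing that, it is probably coprecipitating, and acidifying first may release it.

In the same experiment, dilute serum in water with and without 1% formic acid, and try 45 to 70% acetonitrile in five-point steps. Expect more albumin to remain with acid or below 60%. Dry the supernatants before loading, and blot equivalent proportions beside an untreated input so you can judge recovery.

If no condition separates them, switch to capture with an anti-leptin antibody on beads. That is also the better route for endogenous leptin, which at low ng/mL levels is hard to see by blotting. If you only need a concentration, use an ELISA on unextracted serum.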